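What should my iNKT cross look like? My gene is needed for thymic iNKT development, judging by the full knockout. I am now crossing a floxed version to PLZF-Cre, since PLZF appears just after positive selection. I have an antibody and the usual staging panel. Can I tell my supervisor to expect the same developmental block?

People usually date the knockout from when the promoter fires, which overlooks slow excision, cells that escape, and protein already made. With Il2rb, this driver can leave iNKT development looking normal despite a severe germline defect.

Genotype sorted cells from each of stages 0 to 3, or read an allele reporter. At each stage, divide the background-subtracted antibody signal in deleted cells by that in matching controls. Predict a block only if most cells have lost the protein before the step requiring it. An efficiently excised gene with a short-lived product may well qualify.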